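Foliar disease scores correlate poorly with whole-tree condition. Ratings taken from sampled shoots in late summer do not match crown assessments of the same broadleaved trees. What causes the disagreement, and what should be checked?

The likeliest cause is that the sampled shoots do not represent the crown. Only living, usually reachable shoots get scored, whereas crown assessments include dead branches and missing foliage. Badly damaged trees often produce vigorous epicormic shoots that look healthy, and where infected leaves fall early, the remaining foliage also looks deceptively clean.

The two measures also cover different periods. Leaf symptoms mostly reflect this season's infection, while crown condition accumulates years of damage, including drought, root disease and cankers. Some disagreement is therefore expected, and observer differences add to it.

First confirm that tree identities match and both scales run in the same direction. Then plot one score against the other by species and site, and revisit about ten of the worst mismatches. Where crowns are poor but leaves are clean, look for regrowth, fresh leaf scars and damage to the stem base or roots. Where crowns are good but leaves are diseased, use binoculars to see whether infection is confined to low branches. Have two people score these trees independently.

Next season, tag four to six shoots per tree across heights and aspects, recording shoot type. Count leaves in early summer and again at scoring, and rate crown dieback separately from defoliation. If agreement stays poor, report both measures and test whether foliar scores predict the following year's change in crown condition.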